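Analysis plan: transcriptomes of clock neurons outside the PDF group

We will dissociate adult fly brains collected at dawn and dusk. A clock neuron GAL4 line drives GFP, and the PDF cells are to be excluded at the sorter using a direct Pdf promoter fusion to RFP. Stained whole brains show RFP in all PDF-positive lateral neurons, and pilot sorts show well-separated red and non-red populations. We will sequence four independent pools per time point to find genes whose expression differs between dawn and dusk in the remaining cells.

The target population will be defined by straightforward subtraction, as GFP-positive cells minus RFP-positive cells. Such a definition needs extra testing when the exclusion relies on GAL80, because cells rich in GAL4 can escape repression despite an active GAL80 promoter. In this design, the sorter rejects each cell on its own red fluorescence. A high GAL4 level cannot override that gate, so no repressor dosage series is required.

1. Set compensation and thresholds using unlabelled and single-colour brains.
2. Gate on live single cells, and collect those that are green and not red. Use the same gates at both times.
3. Process dawn and dusk pools together in balanced library batches.
4. Check library depth and clock gene expression as routine quality control.
5. Fit a negative binomial model to the gene counts, with batch and time as terms and the pool as the replicate.
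6. Report log fold changes at a false discovery rate of 5%.

Results will be attributed to the driver's PDF-negative neurons.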